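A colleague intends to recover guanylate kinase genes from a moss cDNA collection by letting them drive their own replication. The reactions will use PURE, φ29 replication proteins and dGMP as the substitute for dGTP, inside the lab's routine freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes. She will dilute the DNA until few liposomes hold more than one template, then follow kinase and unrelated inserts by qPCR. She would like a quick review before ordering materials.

Diluting DNA is the standard way to keep genotypes apart, but it cannot stop one liposome from supporting another. In this system, templates without the kinase replicate substantially alongside producers even when loaded separately, which weakens selection.

She should order cholesterol and form her liposomes from newly coated beads carrying DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol%. For separately made populations mixed 1:1, that gives producers around double the amplification advantage. The repair is partial, so some unrelated inserts will still be copied. I recommend proceeding with the revised membrane.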